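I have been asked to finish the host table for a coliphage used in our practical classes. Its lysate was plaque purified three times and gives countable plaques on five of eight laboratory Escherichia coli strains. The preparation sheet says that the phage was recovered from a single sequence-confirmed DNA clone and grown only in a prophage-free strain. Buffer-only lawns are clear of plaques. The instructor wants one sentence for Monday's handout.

Can I credit all five hosts to one phage? I would hesitate with an environmental isolate, where an unrelated phage can persist through repeated plaque picks and contribute hosts of its own. A propagation strain might also release a prophage. Such a stock needs genome assembly and electron microscopy first.

This one, however, began as a single cloned genome in a host without prophages, so neither source of a companion exists. I will read the plates as usual and write, "This phage forms plaques on five of the eight strains tested."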